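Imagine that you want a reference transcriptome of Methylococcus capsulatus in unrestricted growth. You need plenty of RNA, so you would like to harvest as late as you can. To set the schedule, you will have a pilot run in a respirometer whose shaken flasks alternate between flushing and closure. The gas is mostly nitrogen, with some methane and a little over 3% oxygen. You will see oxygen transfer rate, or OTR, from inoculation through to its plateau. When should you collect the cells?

Harvest while the logarithm of OTR is still on its first straight rise. Plot ln(OTR) against time, draw a line through that stretch after the lag, and mark where the data fall away from it. That mark closes your sampling window.

Why not go just before the plateau? In air, where cultures usually hit oxygen limitation at a sharp corner, that would be reasonable. But this organism on this lean gas rounds off gradually, over something like six to nine hours. Collect an hour before the curve flattens, and your reference sample contains cells that left exponential growth hours ago. Nobody has established what causes the rounding, and you can locate it without knowing.

Give the pilot several filling volumes, too. If fuller flasks level off lower, close to their calculated oxygen transfer ceilings, and methane transfer has spare capacity, you can put the plateau down to oxygen supply. Fuller flasks then also slow sooner, so use the window for the fill you will actually harvest. On the day, follow the live trace and collect before it reaches the OTR at which the pilot left its line.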